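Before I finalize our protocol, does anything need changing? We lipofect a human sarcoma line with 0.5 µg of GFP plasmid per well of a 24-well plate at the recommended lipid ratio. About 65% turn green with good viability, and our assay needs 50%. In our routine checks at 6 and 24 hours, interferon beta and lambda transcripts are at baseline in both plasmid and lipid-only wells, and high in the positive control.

Transfection efficiency can peak far below the standard DNA dose when cells mount an innate response to plasmid. The sign to look for is cytokine induction after transfection, which would justify testing much less DNA at constant lipid. Your plasmid leaves interferon at baseline in a working assay, so there is no such response to relieve. Keep 0.5 µg and the recommended ratio, since they already meet your requirement. Write the seeding density and harvest time into the protocol, and check viability and percent positive against an untransfected gate in each run.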